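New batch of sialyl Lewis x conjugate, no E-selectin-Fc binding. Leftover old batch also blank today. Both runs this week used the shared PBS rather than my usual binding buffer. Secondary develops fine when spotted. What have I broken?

Probably nothing. E-selectin needs calcium to bind sialyl Lewis x, and the shared PBS almost certainly has none, which would explain both batches going blank.

Go back to your usual buffer, or use 20 mM HEPES, 150 mM NaCl, 2 mM CaCl2, pH 7.4, for binding, the secondary and every wash. Don't just add calcium to PBS, as it can precipitate. Run old and new conjugate side by side, with 10 mM EDTA wells as the negative control.

If both come back, you're done. If only the old one does, suspect the new batch or its coating. If neither does, try a fresh aliquot of E-selectin-Fc, since spotting the secondary only tests the detection step.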